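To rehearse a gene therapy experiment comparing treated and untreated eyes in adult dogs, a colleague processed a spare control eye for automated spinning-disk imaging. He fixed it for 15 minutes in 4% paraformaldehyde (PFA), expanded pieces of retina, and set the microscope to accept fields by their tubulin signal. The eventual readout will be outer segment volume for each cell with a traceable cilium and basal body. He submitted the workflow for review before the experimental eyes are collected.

The fixation should change before those eyes are committed. After only 15 minutes, dog outer segments emerge from expansion badly damaged and irregularly swollen, which would corrupt volumes in both groups. Cilia keep their normal appearance, so the software would accept ruined fields. Fixing about a hundred times longer gives better rods and cones with no evident loss of expansion.

The revised workflow should run as follows.

1. Dissect away the cornea, lens and vitreous. **Immerse every eyecup in 4% PFA for 3 hours and transfer it to 2% PFA for 24 hours.**
2. Only then cut 5 mm punches and lift the neural retina off the pigment epithelium.
3. Leave the pieces overnight at 37°C in anchoring solution containing 2% acrylamide and 1.4% formaldehyde.
4. Allow 90 minutes in monomer lacking initiators. With initiators added, allow 45 minutes on ice and 60 minutes at 37°C.
5. Heat in SDS buffer at 95°C for 90 minutes before expanding and staining. Do not trim this step, because the long fixation is known to work in combination with it.

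He also needs two separate acceptance checks. For preservation, he should label rhodopsin and cone arrestin and look for ruptures or bulges relative to an unexpanded section. For scale, he should divide the gel's final diameter by its starting diameter, which should give about 4.2. Dividing the connecting cilium's acetylated tubulin width by 201 nm should give a local factor near 3.8, although this assumes that dogs share the mouse width. Centrin should appear within the axoneme and CEP290 around it.

Support for this schedule is limited and rests on visual judgments of shape, so he should repeat the rehearsal before trusting volumes. If the antibody against the therapeutic protein is weak, he should try both fixations on matched tissue, since equal brightness is not assured.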